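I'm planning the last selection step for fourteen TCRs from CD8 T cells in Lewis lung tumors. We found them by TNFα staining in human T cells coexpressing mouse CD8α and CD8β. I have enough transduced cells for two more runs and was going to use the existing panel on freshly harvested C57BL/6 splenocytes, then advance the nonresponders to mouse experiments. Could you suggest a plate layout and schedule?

The most important change is to add CD107a and judge the splenocyte wells chiefly by it. Your TNFα nonresponders could include receptors that plainly degranulate against healthy cells, probably because low antigen levels trigger granule release before appreciable cytokine.

Give every candidate and several irrelevant TCRs replicate wells of medium, tumor, fresh splenocytes and cultured splenocytes. Cultured cells belong there because this reactivity has been seen on them. Dye-label both spleen preparations, and reserve a row for a known peptide dilution series with its cognate TCR to establish sensitivity.

Start cocultures at nine with fluorescent anti-human CD107a already in the wells. Add brefeldin A plus monensin at ten. At two, stain for viability, human and mouse CD8, mouse TCRβ and intracellular TNFα. Analyze live, unlabeled human cells expressing the receptor and coreceptor.

Set each marker's baseline from the higher of medium or target-matched irrelevant controls. Reject receptors exceeding either baseline by three negative-control standard deviations in both runs, using class I blockade in the second to confirm faint signals. If controls work, advance the double negatives, remembering that you have tested only spleen.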